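At a glance, I would call several enzymes equally good if they restored the same growth to a yeast deletion strain. But a heavily engineered host can have its own growth ceiling, possibly from chromosome rearrangements, and weak and strong enzymes both reach it.

I'd also blame the foreign enzymes if E. coli K-12 attached foreign sugars poorly to a protein. Yet remnants of its own defunct surface sugar pathway can interfere, possibly by taking precursors. Both times, a trusted strain's peculiarity gets charged to whatever was put into it.

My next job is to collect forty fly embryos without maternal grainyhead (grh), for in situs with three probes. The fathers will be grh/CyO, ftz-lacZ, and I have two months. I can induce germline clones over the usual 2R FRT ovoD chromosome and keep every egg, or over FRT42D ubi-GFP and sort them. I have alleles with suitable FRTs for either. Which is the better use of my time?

The ovoD stock is my inherited host, built for one purpose and presumed sound otherwise. The microbes only tell me to question it. The particular fact is that this chromosome is lethal over grh alleles, probably because ovoD is inserted in grh. I'd get essentially no mothers, and waste weeks blaming my alleles or my vials.

As with the yeast, I need another background, though here it comes ready-made. I'll give hsFLP/+; FRT42D grh/FRT42D ubi-GFP larvae an hour at 37°C on two consecutive days, mate the females, and hand-pick their GFP-negative embryos before fixation. Those will be scarce, so a pilot must set the collection size. Because ftz-lacZ may not show without maternal grh, I'll record unstained embryos as being of unknown zygotic genotype unless I can validate a marker.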